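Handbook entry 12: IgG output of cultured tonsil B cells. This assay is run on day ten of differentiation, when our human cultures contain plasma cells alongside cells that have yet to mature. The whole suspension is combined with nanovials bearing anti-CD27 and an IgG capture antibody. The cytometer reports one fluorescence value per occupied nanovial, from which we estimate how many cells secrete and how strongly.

1. Give the chilled cells soluble, unconjugated anti-IgG at 25 µg/mL before they touch any nanovials. Ice alone allows some release, and that antibody can make non-secretors score positive.
2. Keep this blocker present throughout cold loading, since stray IgG cannot be washed off once captured.
3. Strain and rinse twice while still cold. Any remaining blocker would take up the secretion you want to measure.
4. Incubate at 37 °C for about 30 minutes, then stain on ice. Longer collection can fill the capture sites and flatten differences between cells.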